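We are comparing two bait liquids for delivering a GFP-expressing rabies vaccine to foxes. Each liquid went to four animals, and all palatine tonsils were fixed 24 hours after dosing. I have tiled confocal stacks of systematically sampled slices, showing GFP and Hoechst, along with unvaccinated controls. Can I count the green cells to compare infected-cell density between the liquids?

Yes, count the green cells. GFP undercounts infection in fox tonsils from about day 2, when nucleoprotein accumulates and some cells that stain strongly for it lack fluorescence. Those later samples need infection defined by nucleoprotein staining. Yours were all fixed on day 1, when the two markers coincide.

Set a GFP threshold from the unvaccinated tissue, and count nucleated cells above it with the group labels hidden. Divide by the entire volume surveyed, including regions without foci. Then compare the liquids using one density per fox.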